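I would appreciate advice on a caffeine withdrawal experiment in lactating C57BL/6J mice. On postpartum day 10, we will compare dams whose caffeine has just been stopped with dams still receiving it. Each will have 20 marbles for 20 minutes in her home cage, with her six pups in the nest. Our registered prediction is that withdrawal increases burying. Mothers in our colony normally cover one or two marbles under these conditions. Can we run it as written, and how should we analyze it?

Run it as written, with the pups in the nest. Their presence causes trouble when a treatment is expected to reduce burying, because a mother that covers one marble can hardly cover fewer. Such experiments need the litter removed. You predict an increase, and nearly the whole scale is available in that direction.

Randomize dams to continued caffeine or withdrawal, keep litters at six, and test both groups at the same time of day on 5 cm of sawdust. Have someone unaware of the assignments count marbles that are at least two-thirds covered. Record locomotion too, so you can judge whether extra burying accompanies a general rise in activity.

Treat each dam as one observation and show all the counts. Since many will be zero, a permutation test is a reasonable choice. Calculate the withdrawal mean minus the control mean, shuffle the group labels many times, and find how often the shuffled difference is at least as extreme. Report the difference with a confidence interval, describing the outcome as burying with pups present.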